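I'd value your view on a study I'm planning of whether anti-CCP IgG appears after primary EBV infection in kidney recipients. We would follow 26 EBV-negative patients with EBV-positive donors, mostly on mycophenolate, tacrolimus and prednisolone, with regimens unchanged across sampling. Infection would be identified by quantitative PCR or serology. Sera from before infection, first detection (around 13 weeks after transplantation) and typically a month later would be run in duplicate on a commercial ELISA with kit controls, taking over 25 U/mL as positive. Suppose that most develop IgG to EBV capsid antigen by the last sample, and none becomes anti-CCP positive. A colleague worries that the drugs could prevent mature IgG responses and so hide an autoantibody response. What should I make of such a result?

Let's ask what would have to be true for your colleague's explanation to work. Mycophenolate limits lymphocyte proliferation, while tacrolimus and prednisolone reduce T-cell help, so weaker antibody responses are plausible. If these patients could not make new IgG, a negative anti-CCP result would tell us very little.

But we have a direct check in the same people over the same interval. Most went from EBV-negative to capsid IgG-positive, so they recognized a new antigen, switched class and secreted measurable antibody while taking the drugs. Passive antibody from blood products could mimic that, but it would fade after administration and is unlikely to explain most patients converting in step with infection. We would then need suppression that spares antiviral IgG yet holds anti-CCP below the cutoff in everyone. Autoreactive responses may be more easily suppressed, so we cannot exclude some damping, but a general failure of IgG production does not fit.

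We should also consider timing. A month after detection is evidently long enough for infection-driven IgG to appear, so it reasonably tests for an accompanying autoantibody response. It does not address tolerance breaking down years later.

We can therefore read this as a real negative: primary EBV infection did not induce anti-CCP positivity in these recipients over the period sampled, despite a demonstrable IgG response to the virus. Zero of 26 puts the one-sided 95% upper limit at about 11%, with the capsid seroconverters providing the strongest evidence. That argues against a common early response in this population, while leaving rare or late responses, and those in untreated people, open.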